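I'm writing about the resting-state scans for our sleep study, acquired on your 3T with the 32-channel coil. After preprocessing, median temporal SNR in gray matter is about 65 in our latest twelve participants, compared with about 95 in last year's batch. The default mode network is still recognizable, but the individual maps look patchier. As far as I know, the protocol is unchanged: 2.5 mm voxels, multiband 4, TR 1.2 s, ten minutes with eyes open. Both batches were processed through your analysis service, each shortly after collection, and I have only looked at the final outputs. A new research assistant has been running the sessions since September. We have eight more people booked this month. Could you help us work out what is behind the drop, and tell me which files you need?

My first suspect is a processing change on our side. The batches were processed about a year apart, and less smoothing or denoising could explain both the lower tSNR and the patchier maps. The quickest test is to compare tSNR after motion correction alone in a few participants per batch. If the gap disappears, later processing is responsible.

These are the possibilities, in the order I'd check them:

1. Our software or defaults changed. We'll compare logs and rerun both batches through one fixed version, with no rescanning needed.
2. Motion or positioning changed with the new assistant. We'll compare framewise displacement and head placement, then review padding and instructions if needed.
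3. The coil or reconstruction changed. If tSNR is low even in still participants, we'll check headers, service records and phantom scans, then restore the settings or have the coil repaired.

Please send the participant IDs and scan dates for both batches, any session notes, and how you calculated tSNR. We'll look for the raw data and logs here first, but may need your DICOMs for three people per batch, including structurals and field maps.

Keep the eight bookings and leave the protocol alone, but let's run a phantom beforehand and sit in on the next session. Hold off pooling the batches, especially if sleep condition differs between them.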